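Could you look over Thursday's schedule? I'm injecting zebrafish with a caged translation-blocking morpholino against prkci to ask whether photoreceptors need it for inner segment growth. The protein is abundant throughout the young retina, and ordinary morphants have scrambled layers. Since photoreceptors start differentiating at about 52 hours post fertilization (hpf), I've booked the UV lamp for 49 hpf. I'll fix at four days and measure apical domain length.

Rebook the lamp for about 30 hpf, which is onset minus 22 hours. Light only starts the knockdown: the freed morpholino has to bind, and the existing kinase has to decay. At 49 hpf, or even ten hours ahead of onset, you risk normal-looking cells whether or not they need the gene. Leftover protein will probably carry layering through. The exact lag is poorly established, so try 24, 30, 36 and 42 hpf and keep the latest giving a strong phenotype with intact layers. Believe a negative only if staining shows depletion at 52 hpf.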